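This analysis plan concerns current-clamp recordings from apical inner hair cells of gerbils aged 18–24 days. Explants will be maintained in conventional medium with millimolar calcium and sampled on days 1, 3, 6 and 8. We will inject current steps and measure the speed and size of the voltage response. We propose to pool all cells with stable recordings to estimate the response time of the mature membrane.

The sampling days straddle day 5, by about which time these cells have lost fast BK current while remaining recordable. That current shapes rapid voltage responses, so pooling would mix mature and regressed cells. We will analyse each day separately against acute tissue, switching to voltage clamp to read BK current near −25 mV at 1.0 ms. Total outward current will not qualify a cell. Added cultures at about 40 µM calcium, which prolongs BK retention, will be compared with equally old untreated ones. The mature estimate will come from acute cells.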